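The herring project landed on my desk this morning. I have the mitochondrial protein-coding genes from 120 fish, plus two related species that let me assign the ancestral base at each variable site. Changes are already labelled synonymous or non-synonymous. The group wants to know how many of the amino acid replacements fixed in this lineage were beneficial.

I need a = kA − kS × R, where kA and kS are non-synonymous and synonymous divergence, and R = PA/(PS + 1) comes from the corresponding polymorphism counts.

My reflex is to count derived frequencies of 15–75%. But these genes are inherited as one block, so a sweep can fix mildly harmful passengers. Their trace lies among the nearly fixed variants, and trimming those would tend to inflate a.

So I'll diagnose first, with classes below 15%, at 15–75%, and above 75% but unfixed. Each gets its R, plus WA and WS: the means of i × (number of variants carried by i fish), zeros included.

- D1 = R(low) − R(medium).
- D2 = WA(medium) − WA(high).
- D3 = 2WA(high) − WA(medium) − WS(high) × R(all).

I'll bootstrap whole sequences. Clearly positive D1 with a positive 15–75% estimate means keeping everything unfixed from 15% upward. Near-zero D1, negative D2 and positive D3 indicate competing beneficial mutations, so 15–75% stays. Strongly negative D2 without positive D3 indicates background selection, where both windows can badly undercount.

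I'll report both, noting that changing herring abundance is an untested complication.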